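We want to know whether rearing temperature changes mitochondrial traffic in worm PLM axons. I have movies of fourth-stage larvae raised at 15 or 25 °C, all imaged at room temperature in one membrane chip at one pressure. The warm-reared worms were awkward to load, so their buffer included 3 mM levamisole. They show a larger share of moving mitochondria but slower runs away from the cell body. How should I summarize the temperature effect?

Levamisole could produce both changes. Expect it to about double the share that moves while cutting anterograde speed by roughly a quarter, and sharing a chip does not prevent the bias. Repeat the comparison with both groups in plain buffer, keeping the pressure fixed. Report each worm's moving fraction (movers divided by total) and anterograde speed as separate outcomes, because a combined score would blur opposing shifts. Those drug estimates rest on little evidence, so check them with treated siblings in the chip. Estimate the temperature effect from untreated animals only.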